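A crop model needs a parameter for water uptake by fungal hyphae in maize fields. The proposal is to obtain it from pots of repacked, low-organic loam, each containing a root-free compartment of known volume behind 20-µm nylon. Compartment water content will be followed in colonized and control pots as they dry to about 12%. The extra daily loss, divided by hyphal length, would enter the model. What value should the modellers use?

Water leaving such a compartment must cross the mesh, which impedes flow in drying loam. Let M be the water content expected with mesh, U that expected without it, and F that of colonized compartments. At equal pot moisture, the apparent fungal effect is

M − F = (M − U) + (U − F).

The first term belongs to the apparatus, so fitting the sum risks giving hyphae credit for flow the model's soil already supplies.

To find M and U, dry fungus-free cores with and without mid-height mesh at similar rates, with tensiometers 1.25 cm above and below. Convert the lower readings through the retention curve at each treatment's pot moisture, and confirm that controls match M. Even U − F isn't pure hyphal uptake, because plant size matters and the cores are a different apparatus.

Why does mesh obstruct water? Most likely, the loam shrinks away from it, leaving a partial air gap that hyphae can bridge.

If M exceeds U, give the modellers depletion against both baselines, and keep the raw difference out of the field model.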